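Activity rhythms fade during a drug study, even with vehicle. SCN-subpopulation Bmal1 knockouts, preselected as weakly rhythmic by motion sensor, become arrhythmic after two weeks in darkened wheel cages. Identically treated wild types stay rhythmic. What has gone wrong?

My best bet is that nothing has gone wrong with the drug or vehicle, and that you are seeing the knockout's phenotype on wheels in constant darkness. Mice lacking Bmal1 in vasopressin neurons can keep a weak rhythm by motion sensor yet lose their wheel rhythm after two or three weeks, so your screen does not guarantee a lasting one. This may not hold in every line or lab, so check it in yours. The wild types argue against a general cabinet fault, but cannot exclude disturbances that only a fragile clock would feel.

The causes worth considering, likeliest first, are these:

- The wheel rhythms decay spontaneously in darkness, and choosing weakly rhythmic animals enriched for those closest to failing. Undosed knockouts should fade on the same schedule, in which case you need motion recording without wheels, an earlier, shorter dosing window or more robust animals.
- The scoring misled you. A poor runner can score as arrhythmic. If you screened under a light cycle, masking may also have hidden existing arrhythmicity. Screen under the study conditions.
- Dosing disrupts a marginal clock. Suspect handling, light exposure or the vehicle if fading follows the first dose whenever you start. Habituate the mice, minimize red light, or dose through food or water.

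Start with the individual actograms and daily counts, plotting rhythm amplitude in sliding seven-day windows. Decline before the first dose points to spontaneous decay, while collapsing counts suggest a running or health problem.

Then re-entrain for two weeks and compare undosed and vehicle-treated knockouts, about six to eight each, for four weeks in darkness, recording wheels and motion together. If those disagree, temperature telemetry can help settle it. Ideally, add an undosed group without wheels. Loss in running alone suggests an output defect, loss across readouts only in wheel cages implicates wheel access, and loss in every group implicates time in darkness.

For the next drug study, use whichever readout stays rhythmic, randomize by baseline amplitude instead of selecting the weakest animals, and compare trajectories against concurrent vehicle controls. If there is no stable window, make prevention of fading, or restoration of rhythm afterward, your endpoint.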